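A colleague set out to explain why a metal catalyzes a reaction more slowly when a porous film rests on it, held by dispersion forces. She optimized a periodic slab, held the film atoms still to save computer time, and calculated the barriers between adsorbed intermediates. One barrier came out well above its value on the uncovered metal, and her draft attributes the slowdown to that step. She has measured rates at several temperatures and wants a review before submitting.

Freezing the film and picking out the tallest barrier is a common approach, but it assumes a lateral position that nobody has established. Changing that position, called the registry, can move a barrier by roughly 0.7 eV. Freezing also stops the film from rising over adsorbates, which probably overstates repulsion. Full relaxation alone would substitute another assumption, because a real sheet anchored elsewhere may be unable to slide. The revision needs both limits.

1. Rebuild all states from the optimized starting geometry, allowing the adsorbates and top metal layers to move.
2. Make a pinned set, with x and y of all film atoms held at their initial values and z free.
3. Make a fully relaxed set, noting how far the film travels.
4. Find nudged elastic band paths for both sets and the uncovered metal, at the coverage where each step occurs. Never combine energies across sets. Neither set will necessarily have all the higher barriers.
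5. Add reactant entry and product escape through every film layer, since endpoint energies conceal those barriers. For adsorption and desorption, use the path's highest point as the transition state.
6. Obtain rate constants from k = (k_BT/h) exp(−ΔG‡/k_BT), apply site area and pressure factors, and solve each set's kinetics separately.
7. Multiply each step's forward and reverse constants by a common factor, preserving equilibrium, and watch the predicted rate. Check trapping by estimating product coverage as formation rate per site divided by the escape constant.
8. Compare rates and apparent activation energies with experiment. State shared conclusions firmly and the rest as ranges.

The kinetic test matters most for her claim. If entry controls the rate, her raised barrier may have no effect on it. Absolute rates can also be wrong by orders of magnitude, so the measurements may not reveal which treatment is right.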